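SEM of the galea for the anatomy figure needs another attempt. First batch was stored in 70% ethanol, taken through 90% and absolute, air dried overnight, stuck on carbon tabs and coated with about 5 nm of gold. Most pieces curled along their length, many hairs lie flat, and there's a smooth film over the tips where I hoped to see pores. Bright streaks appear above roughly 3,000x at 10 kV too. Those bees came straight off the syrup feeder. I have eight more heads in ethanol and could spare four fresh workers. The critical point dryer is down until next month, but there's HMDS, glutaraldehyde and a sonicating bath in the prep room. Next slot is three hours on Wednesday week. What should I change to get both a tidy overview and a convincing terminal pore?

Wash the mouthparts in water, dry them from HMDS and improve the grounding. Air drying most likely caused the curling and flattened hairs, the film is probably syrup, and the streaks are charging.

Give the four fresh workers only water for a couple of hours, then chill them and remove the galeae with some base attached for handling. Rinse in three changes of lukewarm water, the first with about 0.1% Tween or Triton, before fixing overnight at 4 °C in 2.5% glutaraldehyde in 0.1 M phosphate buffer. Rinse out the buffer well. Take four stored heads back through 50% and 30% ethanol and wash likewise, keeping four in reserve. Sonicate one galea from each pair for 10 to 20 seconds during washing, so broken hairs can't cost you both.

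Dehydrate through 30, 50, 70, 90 and 95% ethanol and three changes of dry absolute, 10 to 15 minutes each. Follow with 1:1 ethanol and HMDS, then two changes of pure HMDS for similar times, never letting the pieces surface. Drain and dry overnight, handling both HMDS and glutaraldehyde in the fume hood, then store over desiccant.

Mount some flat for the overview and others with hair tips pointing upwards, since a terminal pore is hard to see side on. Run silver or carbon paint from each base to the stub. Use about 15 nm of gold for overviews and 6 to 8 nm for pores, rotating and tilting during coating. Platinum or gold/palladium gives finer grain if available.

Spend 30 minutes screening, 45 on overviews at 5 kV and the rest on tips at 2 to 5 kV, with a small spot, a 5 to 8 mm working distance and roughly 20,000x. Average fast scans if streaks persist. Photograph each pore at two tilts, on several bees.

If the shafts are clean but the tips stay capped, suspect the hair's own secretion and try the sonicated pieces, where a snapped hair may also show the lumen.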